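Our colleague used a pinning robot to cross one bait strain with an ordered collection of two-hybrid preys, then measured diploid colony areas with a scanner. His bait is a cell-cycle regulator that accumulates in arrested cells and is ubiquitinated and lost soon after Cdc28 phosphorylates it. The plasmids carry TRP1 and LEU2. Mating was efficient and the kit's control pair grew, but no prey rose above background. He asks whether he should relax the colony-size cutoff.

A looser cutoff would mostly admit noise. A scanner still measures growth, and dividing cells are probably feeding this bait to the proteasome. The kit's control says nothing about that. Inhibiting Cdc28 might save the bait, but it would stop the divisions that build a colony, while partial inhibition might save too little. He should repeat the selection with the proteasome inhibitor MG-132 in the agar, so that even phosphorylated bait persists.

1. Autoclave synthetic dextrose agar in three forms: −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade. Combining the two reporter selections could lose weak partners.
2. Prepare MG-132 at 7.1 mg/mL in DMSO, which is 15 mM.
3. When the agar reaches about 55°C, stir in 5 mL of stock and 0.3 mL of 10% SDS per liter. The plates then hold 75 µM MG-132, 0.5% DMSO and 0.003% SDS. The SDS matters because standard strains admit the drug poorly.
4. Cast duplicates with the same solvent and detergent but no inhibitor.
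5. Pin the diploids onto both sets, placing positive and negative controls on every plate, and scan after three days at 30°C.
6. Retest candidates as tenfold dilution spots starting at OD600 1. Accept those that surpass the negative control on the same selective plate and resemble it on −Leu/−Trp.

Hits that need the inhibitor fit the idea that turnover hid them. Should the controls struggle, the duplicates will show whether MG-132 is responsible and needs reducing.

This formulation rests on qualitative evidence from a single pair, so he should pilot one plate and blot for a rise in bait before running the collection or believing another blank screen. It will not repair weak expression, a badly oriented fusion or loss in the vacuole. Since many other proteins will also accumulate, each hit needs separate support, such as binding between purified proteins.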